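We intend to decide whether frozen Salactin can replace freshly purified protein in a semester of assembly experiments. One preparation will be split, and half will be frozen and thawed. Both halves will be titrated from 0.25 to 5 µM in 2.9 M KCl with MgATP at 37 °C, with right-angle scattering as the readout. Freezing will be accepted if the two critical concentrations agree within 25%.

The storage decision requires a measurable threshold, so all scattering reactions will contain 17.6% PEG 8000. Without this additive, Salactin that pellets with ATP can yield only background, and two flat curves would say nothing about freezing damage. With it, Salactin's scattering threshold lies near the value from PEG-free sedimentation.

Reactions will receive 3 mM MgATP and be measured at 90° and 315 nm after three hours at 37 °C. Protein-free and ADP controls will share the samples' PEG and final KCl concentrations. Runs in which these controls rise will be examined for crystals or aggregates and repeated.

For each half, we will subtract the blanks and define the apparent critical concentration as the point where the signal departs from baseline. Scattering values will be compared only with each other, since they sit roughly 0.1 µM below pelleting values and that offset could be mistaken for a storage effect.

We will adopt frozen stocks if the thawed-to-fresh ratio lies between 0.75 and 1.25. Otherwise, we will continue using fresh protein.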